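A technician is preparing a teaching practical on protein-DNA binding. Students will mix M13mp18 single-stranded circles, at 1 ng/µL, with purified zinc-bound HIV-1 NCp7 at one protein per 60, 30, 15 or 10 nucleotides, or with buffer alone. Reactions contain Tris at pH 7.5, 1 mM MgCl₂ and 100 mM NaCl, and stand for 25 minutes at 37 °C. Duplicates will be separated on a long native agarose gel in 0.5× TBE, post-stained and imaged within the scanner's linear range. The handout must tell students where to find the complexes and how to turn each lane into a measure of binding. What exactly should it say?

The usual instruction would be to find a retarded band and divide its intensity by the lane total. That requires separate free and bound populations. M13mp18 has about 7,250 nucleotides, so these mixtures supply roughly 120, 240, 480 and 725 proteins per circle. The DNA is about 3 µM in nucleotides and the protein 50 to 300 nM, enough for appreciable binding at this salt concentration. Even partial occupancy should leave almost no circles bare, so the population will probably move as one band whose position changes with loading.

The direction depends on competing effects. At about 6.4 kDa, NCp7 adds at most a third to the DNA's mass at the lowest dose. It also cancels charge, but partly by replacing counterions that already screened the phosphates. Meanwhile, the naked circle is an expanded coil in dilute TBE and is strongly sieved by agarose. NCp7 bends and bridges single strands, and hundreds of such contacts can shrink that coil considerably. Compaction could therefore outweigh the added mass and lost charge, making the complexes run faster. Aggregation in the wells is more likely near saturation, around one protein per five to seven nucleotides, and dilute DNA limits it here.

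A gradual shift is a confident expectation, while acceleration is likely but less certain, so the technician should run the series once before printing.

The handout should say: "Locate the DNA band in the buffer lane. Look for complexes slightly ahead of it, farther from the well, because NCp7 compacts the circles. Measure the distance from each well to the centre of its band. Subtract the control distance, divide by the control distance, average the duplicates and plot against protein per nucleotide. This mobility change is an index of binding and compaction, and does not give a fraction bound. It may level off or reverse at the highest loading."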